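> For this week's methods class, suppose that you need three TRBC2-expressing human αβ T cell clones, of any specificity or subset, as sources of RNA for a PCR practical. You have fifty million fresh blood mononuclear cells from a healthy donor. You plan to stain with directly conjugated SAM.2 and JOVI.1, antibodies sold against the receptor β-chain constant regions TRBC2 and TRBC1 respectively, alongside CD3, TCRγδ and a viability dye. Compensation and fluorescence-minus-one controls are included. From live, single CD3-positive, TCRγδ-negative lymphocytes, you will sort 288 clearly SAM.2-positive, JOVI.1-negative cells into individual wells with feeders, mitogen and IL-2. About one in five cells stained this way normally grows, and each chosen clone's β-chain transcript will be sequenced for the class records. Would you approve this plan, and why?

I need only three clones, and 288 wells at one in five should give about 58. TRBC2 cells normally make up roughly half or more of a healthy donor's αβ T cells, so starting material is plentiful. Any serious failure would have to come from the gate selecting the wrong cells or the stain harming them.

Could the antibodies mislead me? The two constant regions are nearly identical, and antibodies against the same receptor complex can cross-react or compete. If SAM.2 bound some TRBC1 receptors and blocked JOVI.1, a TRBC1 cell might land in my gate. But I know JOVI.1 as a well-established TRBC1 discriminator, and fresh healthy blood is the ordinary setting for this pairing. I am taking clearly stained cells, with γδ cells, dead cells and doublets excluded. Requiring SAM.2 positivity also avoids mistaking a cell with little surface receptor for a TRBC2 cell. An occasional error would be exposed by the planned sequencing, with dozens of replacements available.

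Might staining impair growth? Antibodies against CD3 and the receptor can signal, which would worry me if I wanted resting cells. These cells are going straight into mitogen, though, and the one-in-five figure already comes from cells stained this way. Even a fourfold worse yield would leave about fourteen clones. A bias towards particular subsets or variable regions would cost me nothing, since any will do.

Then I wonder whether surface protein predicts the RNA I need. A clone can transcribe a nonproductive rearrangement from its other allele, possibly using TRBC1. That does not remove its productive TRBC2 message, and the practical has not asked for RNA free of TRBC1. Feeder RNA is similarly unconvincing as a problem, because growth-arrested feeders dwindle while the clone expands. Nor should the clone change constant region in culture, as that choice follows from its rearranged DNA.

None of these objections threatens the stated purpose, and the transcript itself will be read anyway. I am confident this will supply three suitable clones, and I would approve it unchanged.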